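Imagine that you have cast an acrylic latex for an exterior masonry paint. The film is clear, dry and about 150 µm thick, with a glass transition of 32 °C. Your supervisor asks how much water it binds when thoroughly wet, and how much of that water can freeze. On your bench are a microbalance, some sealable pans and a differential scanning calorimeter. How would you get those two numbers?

A cooling curve can show water as bound only if that water has already entered the film, and entry takes days. You might hope to add a droplet to the pan and let temperature cycles do the work. If you do, expect to miss anywhere from a sixth to half of the bound water, and quite possibly the whole peak from the part that freezes.

So your most important equipment is a jar. Cut pieces with the same thickness and annealing history, weigh them dry, and leave them under excess deionized water for seven days at room temperature. Put companion pieces on the balance every day. Should they keep gaining, report your answer for a fixed soaking time.

Now seal a soaked piece hermetically. Its loaded mass less its dry mass is your total water. Sweep between −60 and 60 °C at five degrees a minute, going up, down and up, and measure on the next trip down. We use cooling because melting blends our two signals together.

The sharp peak near −20 °C is free water. The signal around −40 to −50 °C, sometimes in two parts, is freezing bound water. Integrate each and divide by the enthalpy of crystallization. Tell your reader which value you chose, since 334 J/g overstates total bound water when supercooled water at −20 °C gives up roughly 290.

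Take free water from the total, and you have bound water. Take away the freezing bound portion too, and you have nonfreezing water. Divide by dry polymer mass, and see whether bound water roughly follows your weighings.

Could a shorter soak or a long, hot hold work? That is unsettled, and our knowledge comes from a few similar formulations, so test either against the full week. And if your cold peak is missing, give the film longer in the jar before you report zero.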